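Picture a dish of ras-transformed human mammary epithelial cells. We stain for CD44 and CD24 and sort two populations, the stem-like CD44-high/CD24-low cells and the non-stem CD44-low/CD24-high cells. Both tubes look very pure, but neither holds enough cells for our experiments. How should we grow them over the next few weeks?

Grow both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both can keep their phenotypes this way for about a month. You might expect serum-free mammosphere medium to protect stemness. On adherent plastic, however, it lets stem-like cells produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. You dilute one population and lose the other. Results vary between laboratories, so check CD44 and CD24 against parental cells weekly and on assay day.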